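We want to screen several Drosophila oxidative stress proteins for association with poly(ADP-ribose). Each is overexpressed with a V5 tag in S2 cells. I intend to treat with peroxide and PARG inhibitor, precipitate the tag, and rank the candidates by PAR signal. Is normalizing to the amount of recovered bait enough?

No, because a bait that suppresses PAR production could rank last however well it binds. Human CHD6 causes such suppression even under PARG inhibition, though your fly proteins need their own test. Before ranking, measure total PAR for each construct and a tag-only control, with and without peroxide, keeping the inhibitor present.

Wherever induction collapses, supply the ligand as biotin-PAR on streptavidin beads. Add extract from unstressed cells, wash, and detect retained protein with anti-V5. Run a known PAR binder to show that capture works, with biotin-only beads and tag-only extract to reveal background.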